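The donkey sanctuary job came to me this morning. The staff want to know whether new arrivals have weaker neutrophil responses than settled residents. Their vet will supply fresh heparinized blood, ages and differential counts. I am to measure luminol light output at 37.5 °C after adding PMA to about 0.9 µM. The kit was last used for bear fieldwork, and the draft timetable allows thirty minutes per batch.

The time that stimulated blood takes to reach its brightest can differ severalfold between species and protocols. Bears get there in about 10–15 minutes, yet horses need around 50–60 at my concentration and temperature. I cannot assume donkeys match horses, particularly as the horse figure is tentative and may partly reflect assay conditions. Still, the bear timetable could stop me while the light is climbing, leaving me unable to tell a delayed response from a small one.

I will therefore begin with a few donkeys from each group, starting within half an hour of the draw and including buffer controls. I will take readings 5 minutes apart for no less than 90 minutes. If any maximum lies in the final few readings, I will continue until the fall is clear. Only then will I set one duration for all batches.

For the comparison, I will commit now to modelling whole curves per neutrophil, with a random intercept for each donkey and autoregressive errors, and testing age as a covariate.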